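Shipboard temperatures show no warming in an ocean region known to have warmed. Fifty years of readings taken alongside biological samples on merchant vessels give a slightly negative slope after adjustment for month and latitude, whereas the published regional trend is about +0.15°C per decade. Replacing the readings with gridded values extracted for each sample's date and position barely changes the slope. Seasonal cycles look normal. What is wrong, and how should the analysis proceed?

Most likely the sampling has moved into cooler water over the decades. Getting the same slope from gridded values largely clears the thermometers and points to where and when the ships sampled. Your adjustment omits longitude, and water at one latitude can differ by several degrees across a basin. A shift towards water just 1°C cooler would outweigh the 0.75°C of warming expected over fifty years, and can leave seasonal cycles looking normal.

First fit your model to all cells and months of the same gridded product, using your years and boundaries, to confirm that the gap remains when only the sampling differs. Then assign each sample the long-term climatological temperature for its position and day of year, and rerun your model. These values contain no warming, so any slope comes from sampling. A slope near -0.15 to -0.2°C per decade would explain the whole gap.

I would then proceed as follows:

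1. Map the samples by decade and plot longitude against year by route, looking for routes that started, stopped or moved.
2. Subtract the local climatology from each reading, average the anomalies by grid cell and year, and estimate the trend with area weighting. Cells of about 2 degrees are a reasonable start. With patchy coverage, use a GAM with a latitude by longitude smooth, a seasonal cycle that varies spatially, and year.
3. Check the result using only cells or routes sampled in most decades. Allow for autocorrelation in the annual values when calculating uncertainty.
4. Apply the same spatial treatment to the biological data, because route changes can also masquerade as changes in abundance or community composition.

If the climatology test gives a flat slope, calculate trends from the complete gridded record at fixed points along the routes. The ships may cross a patch that really has cooled, as parts of the subpolar North Atlantic have.

If early and late routes barely overlap, report them separately and take regional warming from the full gridded product. The shipboard readings remain useful for describing the water each sample came from. Wherever the sampled and regional trends still disagree, report biological trends as applying to the sampled locations, and do not attribute them to regional warming without further evidence.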